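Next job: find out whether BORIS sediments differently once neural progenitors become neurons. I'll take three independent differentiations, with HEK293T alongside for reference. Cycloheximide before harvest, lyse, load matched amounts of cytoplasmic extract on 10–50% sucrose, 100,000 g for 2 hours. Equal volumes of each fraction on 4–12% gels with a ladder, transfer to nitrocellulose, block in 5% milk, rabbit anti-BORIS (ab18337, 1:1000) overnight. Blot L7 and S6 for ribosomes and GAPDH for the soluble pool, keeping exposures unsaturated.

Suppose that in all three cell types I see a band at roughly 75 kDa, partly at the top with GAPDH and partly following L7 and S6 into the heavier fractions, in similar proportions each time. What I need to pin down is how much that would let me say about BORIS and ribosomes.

Let's draw the gradient with GAPDH at the top, L7 and S6 further down, and our band in both places. First we ask what the band is. BORIS shares a very similar zinc-finger region with CTCF, so could the antibody be seeing that? Full-length CTCF runs at about 130–140 kDa, easily resolved from 75 kDa on these gels. We would need both cross-reactivity and a short CTCF form of just the right size dominating in all three cytoplasmic extracts. That's unlikely, and 75 kDa fits BORIS. A knockdown would be the formal check of identity, but CTCF gives us little reason to doubt it.

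Next we ask why it sinks. A free 75 kDa protein is roughly 4–5S and would barely move in this spin, against 40S, 60S and 80S for subunits and ribosomes. GAPDH staying at the top argues against smearing, so the heavy pool is in something large. Could that be something other than a ribosome? Yes, because large messenger ribonucleoprotein particles overlap this region, and a protein bound to a translated mRNA travels with ribosomes without touching them. Following the L7 and S6 profile makes a connection plausible, but position alone cannot choose between these arrangements.

So we could say that cytoplasmic BORIS, as detected by this antibody, has a soluble pool and a pool that co-sediments with ribosomes, with no evident redistribution when progenitors become neurons and a similar pattern in HEK293T. That answers our sedimentation question, though it doesn't establish ribosome binding or a role in translation. To go further, we'd run EDTA-treated and RNase-treated extracts, plus cells given puromycin in place of cycloheximide. A shift to lighter fractions as puromycin dismantles polysomes would be the strongest evidence for association with translating complexes.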